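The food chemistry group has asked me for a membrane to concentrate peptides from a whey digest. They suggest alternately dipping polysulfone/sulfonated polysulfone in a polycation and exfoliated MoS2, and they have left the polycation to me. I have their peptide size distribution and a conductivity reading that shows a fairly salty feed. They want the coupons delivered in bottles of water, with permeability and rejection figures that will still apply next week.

What matters most is the step just before bottling. My instinct is to avoid all drying, since it restacks MoS2 and shuts support pores. Yet a coating kept wet from the start can come away from this support in water, and then my figures would describe a membrane they no longer have. I need to dry it partway first.

For the polycation I will take PDDA-functionalized reduced graphene oxide, sized to match the MoS2. The free polymer PDDA appears to leave clumps that restack when dried, plus loose regions that swell in salt, which would be unwelcome with this feed.

Each layer gets about 15 minutes in a 0.5 g/L bath at pH 7, followed by a rinse. I will stop at nine bilayers, comfortably below the dozen or so beyond which films start to delaminate. Once the last rinse is done, the coupons get 10 minutes at 60 °C, and only afterward go into bottles. Leaving them to dry through would destroy the support's permeability. The short treatment should leave about four fifths of the flow, which I can accept.

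I should verify this here, as the case for improved adhesion is visual and narrow. I will soak treated and untreated spares and search for drifting brown film and pale patches. I will also run water through four kinds of coupon, namely bare and coated, each dried and undried. Permeability is the collected volume divided by the product of area, time and pressure. A drop larger than the bare support's points to restacking. I will settle on the lightest drying that prevents peeling.

Fast flow could also mean holes, so I will record steady-state rejection of neutral polyethylene glycol before bottling and a week later. Peptide retention needs its own measurement. Should a coupon fade or leak, I will check for lost film before considering oxidation.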